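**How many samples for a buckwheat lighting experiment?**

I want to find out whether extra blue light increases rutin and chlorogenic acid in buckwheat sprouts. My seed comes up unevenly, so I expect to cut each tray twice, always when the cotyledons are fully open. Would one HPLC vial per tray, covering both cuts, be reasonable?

Test the two cuts against each other before letting them share a vial. Grow four trays under your normal light and four with added blue. Harvest early and late sprouts at the same stage, and measure rutin and chlorogenic acid per gram dry weight in each cut from each tray. Ask whether the cuts differ in concentration, and whether they differ in their response to light.

The reason comes from melon under mild salt. There, matching sprouts picked a week apart differ severalfold in phenolic acids, generally more than the treatment changes them. Mixing can blur a response or mimic one when the proportions shift. That isn't established for buckwheat or lighting, and your check will show only whether there is a gap, leaving its cause open.

If levels and responses both match too closely to affect your conclusion, use one vial for that seed lot and light setting. Otherwise, including when noise prevents a verdict, use two, a sensible safeguard though unproven against pooling. Then analyze light, cut and their interaction with tray as a random effect, compare lighting within cuts, and give each cut's share and date.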